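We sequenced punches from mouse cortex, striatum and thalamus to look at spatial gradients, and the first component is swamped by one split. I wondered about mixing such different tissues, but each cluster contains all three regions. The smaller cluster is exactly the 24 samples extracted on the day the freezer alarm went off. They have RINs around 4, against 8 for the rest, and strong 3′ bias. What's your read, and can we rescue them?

That split is almost certainly RNA degradation, probably from thawing during the freezer incident. The low RINs, 3′ bias and exact match to the day all agree. You may get usable gene-level data from those 24, but no correction restores the lost RNA.

1. Tabulate them by region, position and animal. If good samples cover the same ground, exclude the 24 from the main analysis. If they alone cover some stretch, damage and position are confounded there.
2. Renormalise the good samples and rerun the PCA as your reference. Expect region to dominate, so look for gradients within each region too.
3. To attempt a rescue, drop libraries with poor complexity, then recount every sample using only the last 500 or so bases of each transcript, or try DegNorm. Include batch in the model, with median transcript integrity number if degradation varies within batches. RIN adds little here because it nearly duplicates batch.
4. Keep the rescued samples as a sensitivity analysis if they fall among their anatomical neighbours and the gradients match your reference. Leave them out of isoform analyses.
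5. If essential positions are still missing, take fresh punches, or remake libraries with ribosomal depletion or a 3′ protocol, including several good samples as bridges.

Check the RIN of anything else from that freezer before using it.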